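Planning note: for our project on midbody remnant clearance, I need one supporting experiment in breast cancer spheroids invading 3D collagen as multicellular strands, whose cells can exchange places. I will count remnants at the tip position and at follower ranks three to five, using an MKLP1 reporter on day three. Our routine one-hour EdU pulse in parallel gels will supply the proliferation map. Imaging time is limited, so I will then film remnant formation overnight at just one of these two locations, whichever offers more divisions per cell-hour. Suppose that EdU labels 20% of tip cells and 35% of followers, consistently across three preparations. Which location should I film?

The quantity required is the number of divisions occurring at each position per cell-hour. A one-hour EdU pulse measures something different, namely the fraction of cells at that position that are in or have just left S phase. Choosing followers because 35% exceeds 20% assumes that one can stand in for the other.

Sampling noise is a minor concern, since the difference holds across three preparations. Poor EdU penetration would tend to reduce labelling in the more sheltered followers, so it is unlikely to explain their excess. Differences in S-phase length matter more, because a longer S phase raises labelling without adding divisions, although it would need to be about 1.75 times as long to explain the whole gap.

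The decisive issue is that cells change places. Several hours of G2 separate DNA synthesis from mitosis, so a cell can replicate as a follower and divide at the tip. If cells in G2 preferentially take or hold the lead, the tip would be poor in EdU yet rich in divisions. If leaders instead drop back before dividing, followers would be favoured even more than the labelling suggests. Both patterns fit the stated percentages, and repeating the pulse cannot distinguish them.

A marker closer to division largely removes this ambiguity. Anaphase and telophase are brief enough that little exchange can occur, and their frequency per cell approximates the division rate if their duration is similar at both positions. They can be scored from a DNA stain in the parallel gels already being fixed, helped by MKLP1 at the spindle midzone. Existing remnants are no substitute, since their numbers also reflect the clearance under study.

The EdU result therefore does not justify choosing followers, and relying on it carries a real risk of filming the less productive site. Score anaphase and telophase figures per cell at both positions on day three, pooling enough strands to collect a few dozen of these rare events, and film the position with the higher frequency.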